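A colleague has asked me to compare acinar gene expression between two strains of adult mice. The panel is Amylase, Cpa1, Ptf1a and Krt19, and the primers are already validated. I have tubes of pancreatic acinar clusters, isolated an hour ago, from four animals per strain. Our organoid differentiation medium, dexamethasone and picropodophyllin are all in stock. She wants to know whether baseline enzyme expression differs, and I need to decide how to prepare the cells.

Drug timing would matter if these cells had been expanded into duct-like organoids. I would then give dexamethasone and picropodophyllin for days 0–4 only, because they trigger redifferentiation but impede the maturation that follows. These clusters were isolated an hour ago, however, and still have their acinar identity. They need no pulse, and dexamethasone would actually reduce Ptf1a in fresh acini. I'll extract RNA straight away, check its integrity, run the ordinary qPCR with stable reference genes, and compare strains using each mouse as a replicate.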